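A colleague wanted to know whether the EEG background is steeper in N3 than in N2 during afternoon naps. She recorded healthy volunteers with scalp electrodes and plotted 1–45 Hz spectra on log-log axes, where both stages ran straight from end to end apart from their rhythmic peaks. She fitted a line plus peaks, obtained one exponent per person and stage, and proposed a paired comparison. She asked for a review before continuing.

These scalp spectra have no bend within the fitted range, so her straight-line model is appropriate.

Slopes become misleading when a spectrum has a knee that moves between conditions. That is typical of intracranial sleep recordings over the same band, where a lower knee in N3 steepens the fitted line while the exponent beyond the bend hardly changes. For such data, knee frequency should be the primary outcome. Here there is no bend to move, and scalp N2 and N3 are generally described well without one. An extra knee parameter would be poorly constrained.

She should go ahead with log10 P(f) = b − χ·log10(f), where b is the offset and χ is the exponent, keeping the frequency range and peak settings identical for both stages. She can then subtract each volunteer's N2 exponent from the N3 exponent, run the paired test, and report the mean difference with its confidence interval. A reliably positive difference can be read just as she intended, as a steeper background in N3.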